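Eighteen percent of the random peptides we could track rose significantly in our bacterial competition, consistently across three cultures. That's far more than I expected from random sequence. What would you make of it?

My best bet is that most of those clones are less burdensome than the pool average, with few actually benefiting the cell. Sequencing measures shares, so when toxic clones drop out, harmless ones rise. Three consistent cultures show that the effect is reproducible, but a shifted baseline reproduces too.

Check where empty vector and inserts with very early stops fall. If they rise just as much, your winners are roughly neutral, and you should recalculate fitness against those controls. Bear in mind that empty vector can itself be costly if it expresses a short product, so an insert can win just by reducing that burden. Winners enriched for short or poorly expressed peptides would point that way.

Also check whether you are counting one winner many times. Mutation or library construction can produce near-identical variants that rise together in every culture. Unless the peptides are very short, cluster all tracked sequences by similarity, then recalculate the rate and its interval using each family's most precisely measured member.

Two other things could contribute. Tracking only well counted clones can inflate the percentage, so filter on starting counts alone, though even those reflect earlier selection. Also, if all three cultures came from one transformed stock, host or plasmid mutations could hitchhike in all of them.

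To settle it, reclone 10 to 20 unrelated winners into fresh vector and cells, each with a matched version carrying a disabled start codon or early stop. Compete them against a nonexpressing control, with and without induction. A peptide that beats both controls only when induced is worth pursuing. Until then, I would report the share of detectable families enriched relative to the pool, with sequence and family totals.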